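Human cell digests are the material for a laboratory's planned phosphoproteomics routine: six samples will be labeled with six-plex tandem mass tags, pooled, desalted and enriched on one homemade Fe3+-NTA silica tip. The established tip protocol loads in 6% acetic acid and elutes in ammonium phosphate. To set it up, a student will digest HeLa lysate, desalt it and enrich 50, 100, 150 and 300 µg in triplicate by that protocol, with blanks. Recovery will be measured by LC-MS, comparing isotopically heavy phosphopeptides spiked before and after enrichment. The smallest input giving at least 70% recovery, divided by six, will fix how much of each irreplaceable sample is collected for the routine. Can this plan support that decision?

Let's see whether the pilot puts the same thing through the tip as the routine will. Dividing by six is reasonable, since the tip sees the pooled mass, and HeLa is a fair stand-in for human digests. Comparing spikes added before and after enrichment gives a proper recovery. The acetic acid suppresses carboxylate binding, and any loss from its competing for iron will show in that number. Ammonium phosphate can disturb ionization, but both spikes share that matrix.

That leaves the tags, which the pilot omits. They are there for quantification, but they also put a bulky group carrying a basic tertiary amine on every N-terminus and lysine. The number of positive charges stays about the same, but their position and the peptide's hydrophobicity change. Could that matter here? Capture depends on phosphate reaching the iron in competition with acetate and other peptides, and this loading solution was established without any stated test on tagged material. Labeled phosphopeptides could bind more weakly, or stick to the support and elute poorly in aqueous phosphate.

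Labeling also brings buffer, spent reagent and usually hydroxylamine, which can reduce ferric iron and form iron-binding hydroxamates. Desalting should remove most of that, but it cannot remove a covalent tag. So I can't tell you that recovery will fall, but nothing in the plan would reveal it if it did. Triplicates and blanks would just give a precise answer for unlabeled peptides. You could pass at 50 µg, collect about 8 µg per sample, and discover the shortfall on material you cannot replace.

Would labeling only the HeLa digest fix it? No, because untagged standards would still report the recovery of untagged peptides. They need the tag too.

So the plan cannot support the decision as written. Run the same series on HeLa digest that has been split six ways, labeled, quenched, pooled and desalted exactly as in the routine, with both heavy spikes tagged as well. Count input as peptide before labeling, so that handling losses are reflected in the load. Divide the smallest input reaching 70% by six, and if none reaches it, rework the loading and elution conditions on labeled HeLa before fixing the collection amount.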